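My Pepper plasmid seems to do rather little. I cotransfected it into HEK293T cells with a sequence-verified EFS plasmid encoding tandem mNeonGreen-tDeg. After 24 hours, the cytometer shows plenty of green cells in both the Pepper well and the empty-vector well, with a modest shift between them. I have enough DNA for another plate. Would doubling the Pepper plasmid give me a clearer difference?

Extra Pepper cannot darken the empty-vector well, and that well is what limits your contrast. The likely cause is that EFS produces reporter more quickly than the proteasome clears it. A shift of only about twofold is typical of this promoter in transient HEK293T transfections.

Move the insert to UbC, where something near tenfold is a reasonable hope. Try miniCMV too, although its lower output tends to give nearer sixfold. You are looking for enough protein to see, but little enough to clear.

Run both with and without Pepper at 24 hours, holding aptamer expression steady. Divide the plus-Pepper mean by the minus-Pepper mean, and say whether you removed autofluorescence, which boosts the result. Keep whichever scores highest while staying almost dark alone and clearly visible with Pepper.

While you clone, use your spare plate to try lower EFS reporter doses, though that fix is unproven. The overload explanation is itself indirect and the ratios are thinly supported, so check by qRT-PCR that background tracks reporter transcript level.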